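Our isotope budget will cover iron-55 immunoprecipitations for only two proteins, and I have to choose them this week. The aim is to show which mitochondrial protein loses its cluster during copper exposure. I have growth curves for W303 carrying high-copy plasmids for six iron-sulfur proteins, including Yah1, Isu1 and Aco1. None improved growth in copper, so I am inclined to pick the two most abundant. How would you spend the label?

Hold the label until you have a screen that can rank the candidates. Extra Yah1 gives no detectable copper protection in W303, although it does in BY4741, where Hap1 is defective. A slight respiratory weakness seems to expose a benefit that robust cells conceal. Choosing by abundance could therefore leave out the real target.

Put the six plasmids and empty vector into BY4741 with its antioxidant genes intact, as losing those can abolish or invert protection. Use minimal glucose medium and enough copper to slow growth clearly. Across three independent experiments, calculate ln(2)/doubling time, subtract the vector rate, and divide by fold overexpression from qRT-PCR. Include Yah1 in W303 for comparison, since the strain effect rests on this one protein and metal. If you cannot change strains, look for copper sensitivity in partial loss-of-function mutants instead.

Spend the isotope on the best two. Preload cells, wash out the label, incubate with or without copper, and count immunoprecipitated iron relative to recovered protein. Only this step shows damage, because a neighbor such as Isu1 can help growth without losing its own iron.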